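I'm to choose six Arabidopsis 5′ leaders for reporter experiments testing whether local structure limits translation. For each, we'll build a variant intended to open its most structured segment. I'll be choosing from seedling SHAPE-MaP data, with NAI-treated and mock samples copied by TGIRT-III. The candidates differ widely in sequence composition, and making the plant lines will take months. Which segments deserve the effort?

Ordinarily I'd pick the windows with the lowest mean reactivity, but that could have us disrupting stems that don't exist. With this material, probe and enzyme, adenine's mutation rate climbs least, despite its usual strength in SHAPE. Support for the pattern is thin, and it could reflect either the assay or real protection.

So I need the rates before normalization. I'll keep positions with at least 1,000 reads and draw treated and mock cumulative curves for each base. If adenine climbs equally, my ordinary ranking will do.

Otherwise, I'll see how it compares with the other bases at open, unpaired rRNA sites. A healthy response there argues for leaving its values alone. A poor one means I can't justify a construct by its quiet adenines.

The shortlist matters most. A 50-nucleotide mean still carries its window's composition, so I'll recompute every mean with adenines dropped and see which candidates move. If adenine lags, the six reporters go to segments that rank as quiet both ways.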